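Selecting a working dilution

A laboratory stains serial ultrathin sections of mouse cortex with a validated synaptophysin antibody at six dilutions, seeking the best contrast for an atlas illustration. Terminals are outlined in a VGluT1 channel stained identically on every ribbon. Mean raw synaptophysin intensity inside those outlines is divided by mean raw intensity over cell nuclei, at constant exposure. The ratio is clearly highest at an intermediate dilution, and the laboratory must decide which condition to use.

A ratio can conceal overdilution when it is calculated from the antibody's own detected puncta after normalization and size filtering, because lost puncta leave both numerator and denominator. Here the outlines come from an unchanged reference, and the measurement is raw brightness. A terminal that loses its label stays in the average and pulls the score toward background. The ordinary signal-to-background reading therefore applies. Confirm that the images are unsaturated, plot terminal intensity divided by nuclear intensity against dilution, and prepare the illustration at the dilution where the curve peaks.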